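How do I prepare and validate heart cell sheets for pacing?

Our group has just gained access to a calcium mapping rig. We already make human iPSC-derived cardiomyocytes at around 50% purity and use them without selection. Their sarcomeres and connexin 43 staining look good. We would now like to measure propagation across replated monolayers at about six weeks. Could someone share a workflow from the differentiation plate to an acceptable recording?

The decision that matters most is how old the cells are when you dissociate them. It seems sensible to leave them alone until shortly before recording, giving non-myocytes less time to overgrow the new dish. Beyond about day 20, though, unpurified cardiomyocytes tend to settle into badly connected clusters. You can then get sluggish or fragmented waves despite good staining and an unchanged myocyte fraction.

Prepare the sheets this way.

1. Once the wells beat in a coordinated way, replate within days 12-18. Aiming for day 15 gives you some slack.
2. Detach gently with roughly 5 minutes of TrypLE at 37°C, and plate on Matrigel in RPMI/B27 containing 10 µM Y-27632.
3. Let them reach six weeks on that surface. Even for younger recordings, wait at least 10 days, as conduction takes around a week to recover.
4. Give every group the same replating day, and leave some sister wells undissociated.

Then validate them on the rig.

1. Stimulate at 60 and 100 bpm, since some faults appear only at speed. Every stimulus should produce one unbroken wave.
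2. At 100 bpm, take calcium traces from two equally sized regions at least 10 mm apart along the direction of travel. Align the first peaks and calculate the correlation. Treat 0.8 or above as a provisional pass, calibrating against your controls because noise lowers the score too.
3. Compare conduction velocity and maximum capture rate with the sister wells at the same age.
4. Plot amplitude pixel by pixel. You want joined, branching paths rather than isolated patches.

The timing comes from one laboratory's Wnt-modulation cultures, and the mechanism is unknown. Test your line by replating on days 14, 18 and 24 and mapping all three on day 42. Other dissociation methods are untested. Purified or commercial cells often form good sheets later, and single-cell assays need no such deadline.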